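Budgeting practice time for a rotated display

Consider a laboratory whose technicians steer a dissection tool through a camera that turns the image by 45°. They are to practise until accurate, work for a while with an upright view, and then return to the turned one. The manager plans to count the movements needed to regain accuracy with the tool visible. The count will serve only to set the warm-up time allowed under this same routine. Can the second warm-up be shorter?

Relearning comparisons become hazardous when a faster rise on interleaved no-feedback reaches is credited to implicit memory. Marginal, retrospective evidence indicates that such reaches can gain early even as the aftereffect shrinks.

This manager, however, needs only total performance with the tool in view. Overall savings under a rotation is real, and regained accuracy shortens the warm-up whether it comes from aiming, leftover adaptation or another implicit process. Count movements to the same accuracy criterion in both bouts, compare them within technicians, and set the second warm-up from the second count.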